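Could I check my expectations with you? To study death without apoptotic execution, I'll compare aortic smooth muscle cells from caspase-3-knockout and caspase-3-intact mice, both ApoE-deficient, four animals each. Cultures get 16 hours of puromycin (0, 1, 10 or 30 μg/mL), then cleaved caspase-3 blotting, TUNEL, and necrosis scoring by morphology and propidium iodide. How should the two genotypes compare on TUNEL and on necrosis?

The obvious expectation is that intact cells show cleaved caspase-3 and a dose-dependent rise in TUNEL, while knockouts show much less TUNEL and more necrosis. Puromycin still blocks translation and damages the cells, so removing the executioner should mostly change how they die.

Could caspase-7 fill in and erase that difference? It recognises similar peptide sequences and may well be activated. But it would have to replace caspase-3 at the step you're measuring. Apoptotic TUNEL staining largely depends on cleavage of ICAD to release the nuclease CAD, and caspase-7 does that much less efficiently. Cells lacking caspase-3 typically fragment their DNA poorly despite having caspase-7. So I'd allow for some residual TUNEL, to which necrotic DNA breakdown can also contribute, but I wouldn't expect the gap to close.

Your expectation holds, then. Both genotypes should be low without drug. At 10 and 30 μg/mL, expect clearly fewer TUNEL-positive knockout cells, no cleaved caspase-3 band, and a larger share of swollen, propidium-iodide-positive cells with unfragmented nuclei.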